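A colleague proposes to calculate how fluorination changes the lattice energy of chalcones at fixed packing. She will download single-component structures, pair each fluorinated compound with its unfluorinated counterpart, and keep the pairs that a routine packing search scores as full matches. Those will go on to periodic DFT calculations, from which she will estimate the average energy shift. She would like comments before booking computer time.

The customary filter accepts 15 out of 15 in Mercury, or a 3-D result in XPac, and either can admit pairs that share only part of their packing. Fifteen elongated molecules can coincide within a double layer whose stacking differs, and XPac can match alternate molecules while passing over the rest. Any such pair would mix the energy of repacking into her fluorination effect.

She should revise the selection before computing anything. Each candidate needs a default XPac run on corresponding core atoms, inspected for omitted molecules. It also needs a 20-molecule Mercury overlay, with molecular differences permitted and tolerances of 20% and 20°. She must view that overlay, enlarging it to 30 whenever it is confined to a double layer. For incomplete matches, she should examine the stray molecules, since a count cannot separate different packing from unsuitable cutoffs.

This is a practical procedure for chalcones, although a lower false-match rate than the defaults has not been demonstrated, nor that these sizes are always adequate.

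I recommend proceeding with just those pairs in which XPac accounts for every molecule and a complete overlay visibly holds outside the double layer.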